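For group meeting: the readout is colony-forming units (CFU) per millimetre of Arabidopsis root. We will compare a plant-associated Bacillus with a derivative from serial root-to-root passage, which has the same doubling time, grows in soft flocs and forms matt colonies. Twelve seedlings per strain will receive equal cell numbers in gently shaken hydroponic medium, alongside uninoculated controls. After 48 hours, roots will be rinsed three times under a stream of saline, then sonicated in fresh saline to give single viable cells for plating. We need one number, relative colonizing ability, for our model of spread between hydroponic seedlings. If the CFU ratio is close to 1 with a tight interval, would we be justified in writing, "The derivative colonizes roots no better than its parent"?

Let's start with the cells going into the medium. The numbers are equal and so are the doubling times, so neither strain has an obvious head start. Flocs might settle or meet roots differently, but in shaken hydroponics that is part of colonizing. Uninoculated controls cover contamination, and dividing by length allows for root size.

At the far end, I'd worry about a clump giving just one colony, except that your sonication yields single viable cells. So whatever reaches that tube should be counted fairly.

But what reaches the tube? Before that, the roots pass three times under a stream of saline. Soft flocs and matt colonies suggest altered matrix or cell chaining, so the derivative may build up on roots as loose aggregates. Those could stay put under gentle shaking and yet peel away under a stream, leaving only the firmly attached layer. If both strains have a similar layer, your ratio would be close to 1 even if the derivative had carried several times more cells. Twelve seedlings and a tight interval wouldn't reveal this, because the same loss would happen to every root.

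Could we dismiss those cells as not really colonizing? For a question about firm attachment, perhaps. But your model concerns spread between hydroponic seedlings, which never meet that rinse, and loosely held cells may be the very ones that move to the next root. Root-to-root passage could well have favoured them. We don't know that the loss differs between strains, but nothing here excludes it, and the evidence would go down the drain.

So no, that ratio alone would only justify saying that the strains leave similar numbers of rinse-resistant CFU. I'd lift each root out, give it one gentle dip to remove carried-over medium, then collect the three stream rinses and sonicate and plate them as well as the root. Use the derivative-to-parent ratio of root plus rinse CFU per millimetre for the model, and write "no better" only if that is also close to 1.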